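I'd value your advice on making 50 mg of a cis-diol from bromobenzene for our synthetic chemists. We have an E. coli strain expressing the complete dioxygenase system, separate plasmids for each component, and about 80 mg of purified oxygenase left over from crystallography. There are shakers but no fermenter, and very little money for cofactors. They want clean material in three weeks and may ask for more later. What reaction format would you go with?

I'd use resting cells of the complete strain, which regenerate their own NADH and scale cheaply. Save the purified oxygenase.

1. Grow 1 to 2 L, inducing overnight at 20 to 25 °C with 0.1 mM ferrous sulfate.
2. Resuspend to OD600 10 in 50 mM phosphate, pH 7.2, with 20 mM glucose.
3. After a 20 mL trial, shake 250 mL in a 2 L baffled flask at 30 °C with fume extraction. Feed 2 mM bromobenzene hourly for five hours, since it is volatile and toxic to cells.
4. Centrifuge, extract the supernatant with acid-free ethyl acetate, evaporate below 30 °C and recrystallise from ethyl acetate and hexane.

Even a 15% yield gives about 70 mg. Store it at minus 80 °C, and warn the chemists that traces of acid convert it to bromophenol.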